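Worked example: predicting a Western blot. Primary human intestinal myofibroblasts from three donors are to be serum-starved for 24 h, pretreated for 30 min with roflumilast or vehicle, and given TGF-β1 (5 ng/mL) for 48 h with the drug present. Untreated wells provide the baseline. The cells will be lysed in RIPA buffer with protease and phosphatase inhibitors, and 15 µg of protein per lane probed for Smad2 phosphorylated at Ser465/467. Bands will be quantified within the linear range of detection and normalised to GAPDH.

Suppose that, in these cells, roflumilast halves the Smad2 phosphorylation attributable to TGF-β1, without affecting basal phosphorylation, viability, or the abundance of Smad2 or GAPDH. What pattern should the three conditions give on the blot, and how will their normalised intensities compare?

Your antibody detects the C-terminal sites phosphorylated by the TGF-β type I receptor, so the band at about 60 kDa directly reports the event you suppose roflumilast reduces. With Smad2 and GAPDH abundance unaffected by the drug and detection linear, the normalised signal should track that phosphorylation.

The main thing I would consider is timing. Phospho-Smad2 usually peaks within about an hour and then declines through feedback, so the signal at 48 hours may be well below its maximum. It would have to return almost to baseline to obscure the comparison, however, and with 5 ng/mL ligand left on the cells, some sustained elevation is likely. A smaller induction would narrow the gaps between lanes without changing their order.

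You should see a faint band in untreated cells, the strongest band with TGF-β1 plus vehicle, and an intermediate band with TGF-β1 plus roflumilast, with even GAPDH bands at about 37 kDa. Because only the induced component is halved, the roflumilast value should lie midway between the other two. If you set each donor's untreated value to 1 and TGF-β1 gives F, the drug lane should give 1 + (F − 1)/2. For example, a fivefold induction would give 1, 5 and 3. The drug lane will therefore be somewhat more than half as intense as the TGF-β1 lane, and the 50% inhibition appears once you subtract the baseline.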